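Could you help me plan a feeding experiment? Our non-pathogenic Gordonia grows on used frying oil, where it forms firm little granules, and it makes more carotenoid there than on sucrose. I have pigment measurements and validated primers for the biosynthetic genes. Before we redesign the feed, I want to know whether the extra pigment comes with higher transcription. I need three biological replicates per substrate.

The comparison hinges on recovering undamaged RNA, so here is what I would do.

First, take about 10 mg of wet biomass per flask. Wash the oil-grown granules with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl. Pipette every pellet dry.

Next comes the essential step. Keep the cells at 37 °C for an hour in 100 µL of 40 mg/mL lysozyme, with no SDS, then proceed with a silica kit's lysis buffer and columns. Those granules may look like a job for steel beads, but you would lose most preparations that way, as you would by following the enzyme with TRIzol. Finish with DNase, a gel and no-RT controls.

Rehearse this on both substrates to estimate the usable fraction, p. If failures are independent, four flasks provide at least three good samples with probability p⁴ + 4p³(1 − p), or about 95% at p = 0.9. Grow five if p is nearer 0.8.

Finally, your response may be modest, and expression could drift during digestion. Include cells stabilized at harvest in the rehearsal before trusting any fold change.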